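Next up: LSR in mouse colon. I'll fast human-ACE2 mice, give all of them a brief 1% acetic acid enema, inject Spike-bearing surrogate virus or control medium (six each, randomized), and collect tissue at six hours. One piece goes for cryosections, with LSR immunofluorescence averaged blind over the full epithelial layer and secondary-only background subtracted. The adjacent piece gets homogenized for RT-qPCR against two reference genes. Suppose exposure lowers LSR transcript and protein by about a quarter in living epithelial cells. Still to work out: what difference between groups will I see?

Let's start with the acid, because dead cells could retain LSR staining without responding to the virus. One percent acetic acid is about 0.17 M, well below the roughly 4% used to cause ulcerating colitis, so brief contact should injure mainly the surface and leave most crypt epithelium alive. If dead cells supply roughly 10 to 20% of our signal, a 25% drop becomes about 20 to 22%. They would have to supply half of it to halve the effect, which seems unlikely.

Next, our homogenate includes muscle and stroma. These add reference RNA but little LSR, so they scale both groups alike and preserve the fold change. Uneven epithelial loss will add scatter, but bias requires the virus group to lose more, which we can check on the adjacent sections. Six hours is short for protein turnover, but our supposition already grants that decline.

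So we expect the exposed group to read about 20 to 25% lower by both methods. That means fluorescence around 0.75 to 0.8 of control and a normalized qPCR shift of about 0.3 to 0.4 cycles. With six mice per group, that small shift may miss significance even though the reduction is real.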